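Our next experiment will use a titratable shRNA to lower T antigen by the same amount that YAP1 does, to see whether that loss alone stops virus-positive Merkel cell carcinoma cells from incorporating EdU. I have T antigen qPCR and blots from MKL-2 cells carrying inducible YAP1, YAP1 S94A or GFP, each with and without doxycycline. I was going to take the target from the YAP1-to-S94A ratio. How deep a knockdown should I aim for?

Set the target against GFP. S94A can raise T antigen, so your ratio could prescribe too deep a knockdown and make T antigen loss look sufficient for arrest when it is not.

Calculate R = induced/uninduced for large T protein in each line. Aim to leave the fraction R(YAP1)/R(GFP), probably around half, and check that RNA agrees. Calculate R(S94A)/R(GFP) separately, since the rise is documented in few lines. If it were 2, your original ratio would turn a 50% knockdown target into 75%.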